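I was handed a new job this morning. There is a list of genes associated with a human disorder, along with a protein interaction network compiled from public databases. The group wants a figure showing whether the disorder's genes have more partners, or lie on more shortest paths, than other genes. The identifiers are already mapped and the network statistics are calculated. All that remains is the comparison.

What should "other genes" mean? If my list is full of signalling genes, beating a random sample might only show that signalling genes are well connected. Genes with many roles also tend to have more partners. A systematically screened network would retain both effects, and controls of equal degree could still have quite different roles. I need unaffected genes with my list's mix of functions.

I'll describe that mix with a few dozen broad GO process terms, including ancestors but no electronic or interaction-based evidence. Unannotated genes go, and genes for this or related disorders stay out of the pool.

Can I just fill each category separately? No, every pick drags its other labels along. I'll start with a random set of equal size, square its count error for each term, and add those up. Then I'll try exchanging one gene at a time, keeping only improvements, until zero or 100,000 tries. I need 1,000 fresh starts, and must check that they level off and aren't near copies.

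My figure will show disease quantiles against matched and unmatched controls. Only a gap surviving the matching goes beyond annotated function, and even that could reflect extra attention to individual genes.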